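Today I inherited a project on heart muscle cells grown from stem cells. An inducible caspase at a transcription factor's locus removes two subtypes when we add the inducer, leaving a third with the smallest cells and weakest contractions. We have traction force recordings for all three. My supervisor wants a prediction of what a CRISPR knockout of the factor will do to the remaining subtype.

Survival tells me only that these cells made too little caspase to die. They could still make enough factor to depend on it. I will measure its RNA by fluorescent in situ hybridization, subtracting background and checking against knockout cells. If it is present, and size and force follow expression across subtypes, I predict that deletion makes the weakest cells smaller and weaker still. I must measure force, since they may keep beating. The precedent is narrow and comes from neurons, so I will check with a pilot.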